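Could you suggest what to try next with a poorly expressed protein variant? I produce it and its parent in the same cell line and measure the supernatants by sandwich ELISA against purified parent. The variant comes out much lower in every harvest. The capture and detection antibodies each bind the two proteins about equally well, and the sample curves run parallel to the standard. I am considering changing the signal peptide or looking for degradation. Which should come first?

The usual approach is to trust one standard because both antibodies bind both proteins, but that leaves out whether the detector binds equally well after capture. Capture may change a distant epitope in one variant. The mechanism is uncertain, but a roughly fourfold misreading is possible, and a constant bias keeps curves parallel. Check the calibration before pursuing either idea.

1. Purify some parent and variant using the same host and process as your samples.
2. Determine their concentrations by A280, using each protein's extinction coefficient.
3. Dilute both in blank culture medium on one plate, fit four-parameter logistic curves, and check parallelism.
4. At each variant dilution, calculate r = concentration read from the parent curve / known concentration.
5. Read each supernatant against its matching standard. Divide old readings by r only if it is constant.
6. Confirm recovery of known additions at about five levels over several days.

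If purification is impractical, compare the supernatants by stained-gel densitometry. Investigate secretion or degradation only if the variant is still low.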